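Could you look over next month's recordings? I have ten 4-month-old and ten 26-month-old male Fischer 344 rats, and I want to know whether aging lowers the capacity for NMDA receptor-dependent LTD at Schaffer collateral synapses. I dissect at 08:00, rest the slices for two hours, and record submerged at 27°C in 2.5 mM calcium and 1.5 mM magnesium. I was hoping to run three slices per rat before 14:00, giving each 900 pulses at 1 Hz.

Move your trains to between 13:00 and 15:00 for both ages, and settle for about two slices per rig. After cutting, 1 Hz LTD builds over hours, and 26-month-old tissue will probably lag. Your earlier slots could therefore show an age deficit that would be gone by midafternoon, however carefully you match them. These timings may vary between laboratories, so begin with a pilot spanning roughly 11:00 to 16:00. Graph LTD against hours since dissection for each age, and commit the remaining rats only once you have a window where both have leveled off.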